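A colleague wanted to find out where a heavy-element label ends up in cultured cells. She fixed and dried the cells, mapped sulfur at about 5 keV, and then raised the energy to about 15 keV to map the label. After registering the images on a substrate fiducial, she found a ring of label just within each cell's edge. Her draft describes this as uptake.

These images cannot yet establish uptake. Fixation and drying do not guarantee that a cell keeps its size at 5 keV, and a surface label on a shrunken cell would give the same ring. Fiducial registration cannot undo a change of shape.

She should repeat the measurement on unexposed cells, taking the high-energy label map first and a brief sulfur map last. Evidence for the effect is limited and varies between setups, so she should also photograph the cells at the start and finish and check whether their edges moved.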